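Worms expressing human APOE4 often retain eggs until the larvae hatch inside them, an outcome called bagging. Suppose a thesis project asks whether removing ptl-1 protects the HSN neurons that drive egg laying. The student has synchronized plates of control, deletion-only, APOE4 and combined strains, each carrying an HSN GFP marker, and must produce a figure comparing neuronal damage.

The figure should center on the axon's route from soma to vulval muscles. Kinks here are easily dismissed as guidance errors, yet they accumulate in adults and track dysfunction. Soma measurements mislead because the deletion alone produces larger-looking, fainter cells without extra bagging.

Apply FUdR from mid-to-late L4, since internal larvae may deform neurons and discarding bagged worms removes the worst cases. Image 80–100 animals per genotype on adult day 3. Normal axons descend directly, or travel anteriorly before turning ventrally once. Abnormal ones show an additional 90° bend, an unusual 45° segment or an anterior hook. Compare the proportions abnormal by chi-squared test.

Separately, score blebbing, beading and disappearance blind, verifying lost somas with Nomarski optics. These signs can be informative but do not appear consistently.

Because the evidence comes from a single laboratory, check each measure against bagging in untreated siblings. Also examine L4 and day 1 animals, as larval defects or displaced somas would suggest a developmental origin. Label later changes as age-related axon dysmorphia, which does not establish cell death.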